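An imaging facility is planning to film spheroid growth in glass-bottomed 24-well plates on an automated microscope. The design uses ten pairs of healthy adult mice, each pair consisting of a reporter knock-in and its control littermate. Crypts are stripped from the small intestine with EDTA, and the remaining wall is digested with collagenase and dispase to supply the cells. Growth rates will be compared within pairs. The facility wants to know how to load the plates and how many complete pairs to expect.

Start from how a usable pair arises. A growth curve exists only if a mouse's digest founds spheroids. If that happens with probability p, independently for each animal, then N pairs give N × p² complete comparisons.

For adult wall digests stirred into Matrigel, p is roughly a third, so ten pairs leave about one. Buying more mice scales that number only linearly, whereas raising p helps both partners.

Here p depends heavily on seeding. Cells suspended in gel never get to settle and spread on a surface, even with a gel layer beneath them. Cells that first attach to set gel from liquid yield spheroids from most or all animals, so N × p² approaches N. The loading order follows from this.

1. Make the surface by setting 150–200 µL Matrigel per well at 37°C.
2. Wash the pellet twice in basal medium (Advanced DMEM/F12 with antimicrobials) plus 2 mM EDTA, then twice in DPBS with 10% serum. Each spin is 300 × g for five minutes at room temperature.
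3. Let the cells sink freely by adding them in about 250 µL liquid EGF/Noggin/R-spondin (ENR) medium.
4. Allow one hour for attachment at 37°C in 5% CO2.
5. Gently withdraw the liquid and loose material. Only now add 100–150 µL Matrigel, and let it set.
6. Supply 500 µL ENR with 10 µM Y-27632. At 48 hours change to basal medium, renewed every other day.
7. Expect cysts around day six. Passage them while expanded and clear into ordinary domes, repeating every four to six days.
8. Before filming, verify continued growth without mesenchyme or added factors.

The estimates of p rest on limited evidence, and the idea that spreading awakens quiescent cells is unproven. Check p locally by dividing a few digests between both formats, and adjust the starting volumes if needed.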